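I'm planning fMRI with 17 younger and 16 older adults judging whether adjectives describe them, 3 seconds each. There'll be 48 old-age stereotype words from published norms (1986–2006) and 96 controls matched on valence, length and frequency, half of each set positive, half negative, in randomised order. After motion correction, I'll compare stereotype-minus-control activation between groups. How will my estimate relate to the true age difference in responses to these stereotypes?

If I imagine this estimate turning out wrong despite good matching and clean motion correction, my first suspect is the word list. Matching on valence, length and frequency can't tell me whether words normed in 1986–2006 still evoke old age, or do so for both groups. If some have lost that meaning for everyone, the contrast shrinks. If they have lost it for only one group, a spurious age difference could appear.

How much drift would that take? To erase or reverse a real effect, a substantial share of the 48 words would have to fail, or fail quite differently by age. Yet the core stereotypes, such as being wise, frail or forgetful, are persistent and widely shared by young and old. As a rough illustration, five dud words would dilute the contrast by about a tenth. Older people may find the words more self-descriptive, but that is part of the age difference being studied. A brief typicality rating after scanning would document the words' meaning, though I don't expect it to change the conclusion.

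My other suspect is the step from neural activity to BOLD signal, since ageing vessels can respond less strongly. Subtracting intermixed control words removes what the conditions share, though it leaves any difference in gain. That could produce a modest group difference where both groups have a strong stereotype response, but it cannot create a contrast where none exists or flip its sign within a group. I would take it seriously mainly if the older group's contrast shrank in the same proportion as their response to all words.

I therefore expect your estimate to track the true age difference without major systematic distortion, perhaps slightly diluted by a few weak words. With 17 and 16 participants, sampling error will probably outweigh either bias, and the comparison is reasonable as planned.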